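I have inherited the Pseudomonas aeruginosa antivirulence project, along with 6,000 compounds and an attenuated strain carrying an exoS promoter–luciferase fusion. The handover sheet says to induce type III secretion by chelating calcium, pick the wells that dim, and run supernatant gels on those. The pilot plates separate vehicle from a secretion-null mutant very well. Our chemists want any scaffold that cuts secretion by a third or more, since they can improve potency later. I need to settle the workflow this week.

Why would a well dim? A secretion inhibitor reaches this promoter indirectly, through feedback. In Yersinia, comparable feedback appears to need a block of roughly 70% or more, so cutting secretion by 30–50% can leave expression unchanged. If that holds here, the compounds our chemists want would never reach my gels, and a looser cutoff would mostly add noise. The threshold rests on few compounds in another species, so I must check it.

1. I will titrate known inhibitors, including a partial one, and plot each candidate readout against secretion on gels. The pilot shows only that I can detect a complete block.

2. Unless luminescence tracks partial inhibition, I will measure secretion for all 6,000 compounds. This is the decision that matters most. I can induce an effector–β-lactamase fusion strain with compounds at about 50 µM, centrifuge, mix 10 µl of supernatant with 10 µl of 500 µg/ml nitrocefin, and read absorbance (A) at 490 nm after 30 minutes. I must check background from the native β-lactamase first.

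3. I will calculate inhibition as 1 − (A_compound − A_null)/(A_vehicle − A_null), accounting for cell density. Replicate noise will set the cutoff, with the aim of detecting about 30% inhibition. Reproducible hits advance even if they stay bright.

4. I will exclude toxicity and β-lactamase inhibition, then confirm on gels of native effectors and translocators, which may respond differently.

5. Hits that lower expression get retested in high calcium, with an exsA deletion to show that a further drop is detectable. Dimming only in low calcium suggests feedback. Dimming in both suggests an expression effect, so I would then check unrelated genes.

6. Finally, I will test translocation into cultured cells and inspect them for toxicity. Anything that blocks only translocation would need a cell-based primary screen.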